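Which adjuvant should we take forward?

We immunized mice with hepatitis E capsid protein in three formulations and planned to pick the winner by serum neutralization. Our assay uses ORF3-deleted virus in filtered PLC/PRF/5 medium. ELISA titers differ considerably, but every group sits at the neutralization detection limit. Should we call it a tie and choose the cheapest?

That tie probably comes from the virus. Deleting ORF3 does not stop PLC/PRF/5 cells from wrapping particles in membrane, which would conceal differences between your groups.

Give the stock the usual wild-type treatment of 1% sodium deoxycholate at 37°C for 2 hours, then retain it on a 50 kDa ultrafiltration membrane. Rule out detergent toxicity and remeasure infectivity. Evidence beyond genotype 3c is lacking, so confirm the effect with control sera and a mock-treated aliquot. Then retest the mice and compare geometric mean titers, remembering that these rank anti-capsid activity without proving protection.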